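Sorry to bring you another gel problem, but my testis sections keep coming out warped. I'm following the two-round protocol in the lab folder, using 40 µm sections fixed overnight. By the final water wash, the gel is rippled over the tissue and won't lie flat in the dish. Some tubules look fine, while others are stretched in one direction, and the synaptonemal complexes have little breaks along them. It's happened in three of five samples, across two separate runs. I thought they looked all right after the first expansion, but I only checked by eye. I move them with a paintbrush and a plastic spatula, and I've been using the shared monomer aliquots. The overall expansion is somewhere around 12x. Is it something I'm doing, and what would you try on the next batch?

My best bet is incomplete softening of the tissue, rather than your technique. Overnight fixation makes the collagen-rich tubule walls harder to disrupt, so they resist while the surrounding gel swells. That would explain the ripples, stretched tubules and broken complexes, and it is easy to miss by eye after one round.

In order of likelihood, I would address these causes:

- The tissue is still too tough. Trim away the tunica and double the digestion or denaturation time, using plenty of buffer and checking its actual temperature. If you stain afterwards, extend the heat and SDS step rather than adding proteinase K, which destroys epitopes. For new tissue, try 4 to 6 hours in 4% PFA.
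- The gel is forming unevenly. Soak sections in monomer for 30 to 60 minutes on ice, keep them flat in the chamber, and give later soaks room to reach both faces. Check that shared aliquots are fully dissolved, and make fresh APS.
- The gel is stretching during transfers. This is likelier if the damage follows where the spatula touched. Change solutions in the same dish, and float the gel onto a wide coverslip when you must move it.

For the next batch, run adjacent sections with standard and doubled softening, ideally three of each, plus a tissue-free gel from the same solutions. Image a few DAPI-stained tubules before gelation and after each expansion. Distortion after round one that improves with longer softening confirms the tissue is responsible. A rippled blank points to the reagents or casting, while distortion appearing only in round two points to re-embedding or handling. Only carry flat, undistorted gels forward, since the second round magnifies existing damage.

If round two stays at fault and your protocol never cleaves the earlier gels, their leftover vinyl groups may be bonding the networks together. Try consuming these before each new casting with 0.2% APS and 0.2% TEMED in water for 2.5 hours at 37 °C, followed by two 30-minute water washes. The benefit is uncertain, so compare with an untreated section and check that your labels survive.

If longer softening isn't enough, try 20 µm sections or a collagenase treatment before denaturation. If you only need the synaptonemal complexes, spermatocyte spreads avoid the tubule wall altogether. Avoid measuring complex lengths in the warped samples.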